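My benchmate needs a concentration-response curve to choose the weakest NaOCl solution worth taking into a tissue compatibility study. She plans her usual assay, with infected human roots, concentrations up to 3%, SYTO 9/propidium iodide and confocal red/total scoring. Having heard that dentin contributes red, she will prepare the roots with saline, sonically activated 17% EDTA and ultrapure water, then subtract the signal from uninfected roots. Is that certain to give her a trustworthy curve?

No. Her preparation is sound, but subtraction is only the first thing to try, with no standard criteria behind it. Dentin exposed to NaOCl and EDTA stains red without any bacteria, and her treatments reintroduce NaOCl. Leftover background raises apparent killing, so she could select too weak a solution. She should keep the preparation, image uninfected roots at every concentration with identical settings, and exclude their background before fitting. Wherever the signals stay entangled, she should confirm killing by culture before taking that concentration forward.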